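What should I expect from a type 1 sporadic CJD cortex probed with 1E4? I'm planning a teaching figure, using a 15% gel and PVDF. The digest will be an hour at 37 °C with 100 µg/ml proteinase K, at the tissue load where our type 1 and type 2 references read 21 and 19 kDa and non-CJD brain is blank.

Expect the unglycosylated band at 21 kDa.

It's fair to hesitate when size alone supplies a name, since different species can land together. In bacteria, for instance, long cold exposure to vancomycin can yield a particle that sediments like a ribosome precursor without necessarily being one.

With 1E4, type 1 can imitate type 2 at 19 kDa, probably through a short fragment that the antibody prefers. But that requires underdigestion, around 5–10 µg/ml, and the 21 kDa band takes over above 25. You're at 100, and your references show that the enzyme is doing its job at that load. Run the blot as planned and label it conventionally.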